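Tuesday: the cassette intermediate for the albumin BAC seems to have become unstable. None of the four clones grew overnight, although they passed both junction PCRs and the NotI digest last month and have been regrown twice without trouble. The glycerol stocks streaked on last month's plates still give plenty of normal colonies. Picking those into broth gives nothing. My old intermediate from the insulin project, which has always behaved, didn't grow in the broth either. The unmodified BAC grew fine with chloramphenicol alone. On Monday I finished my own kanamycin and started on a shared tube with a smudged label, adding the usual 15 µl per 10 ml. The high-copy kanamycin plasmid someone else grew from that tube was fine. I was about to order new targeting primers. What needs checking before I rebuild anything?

Check the shared kanamycin first. It is probably more concentrated than your old stock, and your clones are very likely fine. Two unrelated intermediates failed just after the tube changed, and both the normal colonies on older plates and the chloramphenicol-only culture point to that addition.

Your 15 µl per 10 ml gives 15 µg/ml from a 10 mg/ml stock, which is the usual dose for a BAC. From a 50 or 100 mg/ml stock it gives 75 or 150 µg/ml. That can stop cells with a single-copy cassette while a high-copy plasmid grows happily. The plasmid's growth also makes a different antibiotic in the tube unlikely.

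Ask who made the tube, and check your old stock's concentration in your notes. Then make fresh kanamycin at 10 mg/ml in water and filter-sterilize it. Tonight, inoculate an albumin clone and the insulin intermediate into the same batch of broth with 12.5 µg/ml chloramphenicol, under four conditions: no kanamycin, fresh kanamycin at 15 µg/ml, the shared tube at your usual volume, and the shared tube at one fifth of that. Include the unmodified BAC with fresh kanamycin as a control that should not grow.

If only the full dose from the shared tube fails, you have your answer. Label your own aliquots and carry on from the existing glycerol stocks. If both intermediates grow only without kanamycin, recheck the dilution and confirm that last month's plates really select by streaking the unmodified BAC on one. If they fail even without it, remake the broth and check that no streptomycin has gone in, since it would kill rpsL intermediates.

Once they grow, repeat the junction PCRs on the clone you take forward. I'd only consider rebuilding if all four failed that check from the frozen stocks, so hold off on the primers.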